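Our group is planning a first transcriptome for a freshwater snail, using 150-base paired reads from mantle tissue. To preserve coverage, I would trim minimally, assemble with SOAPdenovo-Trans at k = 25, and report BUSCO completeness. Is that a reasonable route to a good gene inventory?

In blueberry, minimal trimming roughly halves this assembler's BUSCO recovery at k = 25, although it usually benefits Trinity and Trans-ABySS a little. For snails, test it first.

Apply default Rcorrector, then assemble twice with identical settings, once trimmed your way and once using Trimmomatic's adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Accept losing almost a quarter of the reads. Keep minimal trimming if recovery is good and no worse, and switch if strict clearly wins. Strictly filtered, SOAPdenovo-Trans can rival Trinity at k = 21 or with multiple k-mers, so compare those too, especially if both assemblies disappoint.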